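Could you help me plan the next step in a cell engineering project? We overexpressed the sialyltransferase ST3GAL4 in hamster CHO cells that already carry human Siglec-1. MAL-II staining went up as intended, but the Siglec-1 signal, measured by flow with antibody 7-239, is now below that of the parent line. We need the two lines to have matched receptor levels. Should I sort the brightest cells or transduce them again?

Hold off on both, because your lines may already match. Siglec-1 binds sialic acids on its own cell, and this can keep 7-239 off the receptor even though the antibody binds at nanomolar concentrations. You have added potential ligands, so matching on that stain could leave the engineered line with excess receptor.

Start by staining both lines with 7D2. Like 7-239, it blocks the ligand site, but its signal depends much less on sialylation, making it the better guide to abundance.

Then test the explanation. Incubate each line with buffer or 0.4 U/ml Clostridium perfringens neuraminidase for one hour at 37 °C, and verify that MAL-II binding drops. Titrate each antibody on both preparations, keeping the clones in different tubes. For each, calculate R = (enzyme median − background)/(buffer median − background). If R(7-239)/R(7D2) repeatedly exceeds one while 7D2 hardly shifts, 7-239 was undercounting.

Re-sort only if 7D2 shows a real deficit. This clone difference has been characterized in just one mouse line, so confirm your final CHO pair by surface biotinylation and immunoblotting.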